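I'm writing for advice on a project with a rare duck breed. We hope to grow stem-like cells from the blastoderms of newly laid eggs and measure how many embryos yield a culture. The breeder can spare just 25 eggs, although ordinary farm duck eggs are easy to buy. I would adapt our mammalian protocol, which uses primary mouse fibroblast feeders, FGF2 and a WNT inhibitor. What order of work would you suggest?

Settle the feeder before you adjust inhibitors or open the rare eggs. In stage X Rugao yellow chicken cultures with FGF2 and WNT inhibitors, the STO mouse fibroblast line gives colonies from most or all embryos. Primary mouse fibroblasts give them from about one in ten, even with two inhibitors. What makes STO better is unknown, and for duck this is a risk to test directly.

1. Get STO and prepare it alongside your primary cells. Inactivate with 10 µg/mL mitomycin C for two hours, wash and freeze.
2. The day before dissection, thaw both onto 0.1% gelatin in 24-well plates. Match the density of live cells, so that uneven survival after thawing cannot pass for a difference between feeders.
3. Start from the chicken medium, which is avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. Keep FGF2 at that level, as chicken cells passage less well at 10 or 20 ng/mL.
4. Dissociate and pool the area pellucida from several farm duck embryos. Seed one embryo's worth per well on each feeder, so that both receive the same material.
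5. Score stem-like colonies after two to three days. If one feeder clearly wins, take it forward. If both do well, your primary cells are adequate. If neither does, examine the feeder preparation, medium, embryos and handling before continuing.
6. Passage the pilot colonies and check pluripotency markers. The chicken cultures hold for only about six passages, so plan for short-term use.
7. Repeat the feeder comparison with a few of the rare eggs, because the ranking can depend on breed.

Then plate the remaining rare embryos individually on the feeder that worked, and report the number giving colonies out of the number plated.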